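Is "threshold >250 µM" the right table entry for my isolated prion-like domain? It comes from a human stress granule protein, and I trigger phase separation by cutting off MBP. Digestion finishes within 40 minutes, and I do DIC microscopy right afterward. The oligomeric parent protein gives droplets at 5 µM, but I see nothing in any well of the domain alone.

No, enter "undetermined; no droplets at 40 minutes". Fully cut, weakly interacting domains can sit for 10–12 hours before separating, so the threshold may be among the concentrations you have already tested.

To get a number, leave both constructs at a constant temperature for at least 12 hours, in wells sealed from the moment you add protease. Then find the lowest concentration with droplets for each in a single imaging session. This waiting time comes from just one set of related constructs, so confirm at 24 hours that your values have stopped decreasing.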